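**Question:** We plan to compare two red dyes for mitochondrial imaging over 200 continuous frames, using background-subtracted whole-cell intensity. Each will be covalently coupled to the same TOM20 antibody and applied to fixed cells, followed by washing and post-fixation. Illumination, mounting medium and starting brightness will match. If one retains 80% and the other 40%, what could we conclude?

**Best answer:** Averaging an entire cell to judge one organelle can mislead when fluorescence migrates during the recording. In living cells, illuminated mitochondria can lose MitoTracker Red to the endoplasmic reticulum, where it props up the average and flatters the dye.

For that to happen, the fluorophore must be free to travel. Yours are bonded to antibodies that are crosslinked into a fixed specimen, so they have no such escape.

You could conclude that the first conjugate is more photostable in that medium under that illumination. Keep your whole-cell outlines, normalise each curve to its first frame, and choose the dye that fades less.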